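**An RBPJ antibody can miss RBPJ that is there**

In sections of resting adult mouse heart, the anti-RBPJ rat monoclonal T6709 gives almost no staining, although a total-RBPJ antibody readily stains cardiomyocytes and non-myocytes. After pressure overload or infarction, T6709 staining becomes strong while total-RBPJ staining changes little.

Treating T6709 as an ordinary expression stain would lead you to call RBPJ absent at rest and strongly induced by injury. Resting controls would also look like knockouts. Be alert whenever you map a signalling protein or confirm its deletion with one antibody, especially if unstimulated controls are unexpectedly blank.

**What brings up the T6709 signal**

Forced Notch activation in cardiomyocytes is enough to produce strong T6709 staining. A likely explanation is that the clone recognizes RBPJ in its Notch-activated complex. Alternatively, it could simply be less sensitive.

**Staining for RBPJ presence or loss**

To show that RBPJ is present, use a total-RBPJ antibody such as Cell Signaling's rabbit monoclonal. The clone to choose is probably D10A4, also listed as anti-RBPSUH. A workable protocol for paraffin sections uses heat retrieval at pH 9, a 5% BSA block and the rabbit antibody at 1:300 or 1:2,000 overnight at 4 °C.

To confirm deletion, first check that your antibody clearly stains the relevant nuclei in undeleted controls and loses that signal in known knockout cells. D10A4 is the first one to try.

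**Comparing antibodies in your own tissue**

Results differ between labs, and other tissues or preparations cannot be assumed either to share the problem or to escape it. Stain adjacent sections of your own resting tissue with T6709 and a total-RBPJ antibody, including a no-primary control and knockout tissue if available. Unless T6709 also stains your cells clearly and specifically, use the total-RBPJ antibody.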